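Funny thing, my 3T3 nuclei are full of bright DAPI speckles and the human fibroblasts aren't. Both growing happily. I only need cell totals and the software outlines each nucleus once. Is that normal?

Yes, that's normal. The speckles are chromocentres, clusters of the AT-rich satellite DNA around mouse centromeres, which DAPI stains very brightly. Human fibroblasts don't have such prominent clusters, so their nuclei look smoother. Since the software outlines each nucleus once, your totals should be fine and you can keep your current settings.

If a later batch starts splitting 3T3 nuclei into pieces, add a little smoothing before thresholding and set the minimum object size well above that of a speckle.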